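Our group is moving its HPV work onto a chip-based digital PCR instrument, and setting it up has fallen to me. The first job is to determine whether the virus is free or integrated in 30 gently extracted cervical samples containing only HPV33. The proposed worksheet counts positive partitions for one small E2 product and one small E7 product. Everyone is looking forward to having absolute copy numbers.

I should span E1 through L1, including both late genes, with five near-contiguous 1–2 kb amplicons. However precisely I count partitions, a genome broken outside my small E2 target still lights one up. I'll divide each amplicon's concentration by that of a size-matched E6/E7 reference and suspect integration whenever the lowest ratio falls below the range of intact controls. Products this long may amplify poorly on our chip, so I'll first extend the cycles' elongation step and check that those controls give cleanly separated partitions and ratios near one.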